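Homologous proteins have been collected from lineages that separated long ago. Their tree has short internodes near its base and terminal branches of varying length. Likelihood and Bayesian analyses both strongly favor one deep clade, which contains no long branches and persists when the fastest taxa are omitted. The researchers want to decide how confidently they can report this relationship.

A short internode allows few substitutions to mark true kinship. Over the much longer time that follows, fast lineages acquire coincidental matches and slow lineages preserve ancestral states. If inference unites the former, it leaves the latter together by exclusion. Roughly twofold branch length differences may suffice, so omitting only the extremes is inadequate, and extra sites can deepen the bias.

A clade formed this way should consist of the least diverged sequences. Testing that prediction requires a ranking independent of the tree.

1. Composition can also group sequences, so compare each with the mean by chi-square. Passing addresses only that bias.

2. Changes at conserved positions reveal divergence. Count unique substitutions in columns invariant in all but one or two sequences, accepting two changes only when clearly independent.

3. Noise tends to join divergent branches. Generate 100 random sequences of alignment length and average composition. Add each separately, run parsimony with 20 random addition orders, and record attachments, including those to stems.

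4. Extreme branches absorb most attachments, which makes repetition essential. Remove sequences or groups attracting at least 5% and rerun, expecting about four rounds. As chance attachment nears that threshold, compare ranks.

5. Close relatives hide each other's changes. Repeat both measures with each remaining lineage's slowest member, counting only single unique substitutions and keeping a few outside taxa to identify conserved columns. Reestimate likelihood branch lengths and compare terminals with internodes.

6. Shared constraints also preserve similarity, so map known functional differences onto the tree.

Suspect exclusion if the members consistently rank slowest, especially when the next slowest lineage is their sister. If they are locally fastest, suspect long-branch attraction. When divergence or function predicts membership, report the clade as indistinguishable from artifact. Otherwise, accept it provisionally after model and sampling checks.

Slow lineages can be true relatives, and a long stem lessens the concern. The threshold is heuristic and the procedure little tested, so seek confirmation from other genes, indels, or intron positions.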